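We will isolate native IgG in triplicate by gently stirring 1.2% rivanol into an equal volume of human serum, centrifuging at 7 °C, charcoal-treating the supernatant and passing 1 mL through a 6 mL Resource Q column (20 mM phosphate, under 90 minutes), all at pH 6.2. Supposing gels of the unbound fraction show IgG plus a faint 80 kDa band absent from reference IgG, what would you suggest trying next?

Rivanol is a cationic acridine that precipitates albumin and many other acidic serum proteins, leaving mainly IgG and transferrin in solution. Charcoal removes the rivanol, and the anion exchanger retains negatively charged proteins while most IgG passes through. Transferrin, at about 80 kDa, carries little net charge at pH 6.2, especially when iron-free, and phosphate competes for the resin. Some will therefore escape with the IgG, making it the likeliest source of your band. Overloading is implausible with 1 mL on a 6 mL column.

Could stirring, surface contact or low salt have aggregated the antibody instead? Brief, gentle handling at pH 6.2 is mild for IgG. Moreover, aggregates would either run above the 150 kDa monomer or dissociate in SDS into the usual bands, so aggregation does not explain this result.

I would next improve transferrin binding by exchanging the sample into 20 mM Bis-Tris at pH 6.2 and equilibrating the column in the same buffer. If the band persists, saturate the transferrin beforehand with ferric citrate and bicarbonate near neutral pH, which lowers its isoelectric point. Raising the column pH towards 7–7.5 is another option, at the cost of some of the more acidic IgG.

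Run the unbound fraction and a salt eluate beside a transferrin standard, and confirm the identity by immunoblot. The 80 kDa band should move into the eluate, leaving cleaner IgG in the flow-through.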